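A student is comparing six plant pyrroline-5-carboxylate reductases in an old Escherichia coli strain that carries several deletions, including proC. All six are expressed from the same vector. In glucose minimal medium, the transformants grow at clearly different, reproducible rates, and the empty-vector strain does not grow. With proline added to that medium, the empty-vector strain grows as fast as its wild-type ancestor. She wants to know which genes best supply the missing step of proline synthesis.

**1. What does full-speed growth with added proline reveal?**

It shows that once the missing product is supplied, this strain can grow at the wild-type rate, even while carrying the vector. Its other deletions and its long history impose no general growth limit in this medium.

**2. When would an old deletion strain distort such a comparison, and does that apply here?**

Distortion arises when a background defect holds every adequate gene to one low rate. The signs are a native-gene rescue far slower than wild type and unlike enzymes giving matching rates, and the response is to rebuild the deletions cleanly. Her strain grows normally when its proline need is met, and it separates the candidates, so she should keep it.

**3. How should she rank the genes?**

She should fit the exponential slope of ln(OD) against time for each culture without proline, then order the genes by mean slope and report the variation among replicates. The fastest complement best at this expression level, though another copy number could change the order.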